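When does a positive label identify the wrong cell?

Rat fat stromal cells can be reprogrammed toward myelin-forming cells, with success scored by the marker O4. However, the factor Sox10 alone switches on O4 in flat, incompletely converted cells, so counting stained cells exaggerates conversion.

Bacteria recovered from inoculated mice are often identified by seven conserved genes. Resident Staphylococcus aureus can match the introduced strain at all seven, so even failed colonisation can appear successful.

Each test admits an unexpected population, whose contribution is assigned to the intended one.

**Exercise**

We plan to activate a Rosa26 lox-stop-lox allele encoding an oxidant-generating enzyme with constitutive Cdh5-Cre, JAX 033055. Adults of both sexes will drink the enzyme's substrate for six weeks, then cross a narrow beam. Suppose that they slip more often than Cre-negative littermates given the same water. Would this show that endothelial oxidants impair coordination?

**Solution**

The word "endothelial" rests entirely on one promoter, and any other cells that it selects will be altered too. Cdh5 activity corresponds to O4 or the seven-gene match. The unexpected population is something you have to know: it includes the neurons that report limb position. Their injury could be misread as vascular disease.

This strain recombines in nearly all dorsal root and nodose ganglion neurons, although sympathetic stellate neurons are spared. Transient embryonic promoter activity is probably responsible. Unlike a stain, excision records the past, so finding no Cdh5 in adult neurons settles nothing.

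Count NeuN-positive neurons carrying the enzyme in ganglia from several untreated adults. Then repeat with the same allele and Tie2-Cre (JAX 008863), which spares dorsal root ganglion neurons, confirming endothelial activity in both. Slipping confined to the Cdh5 cross would implicate neurons without excluding an endothelial contribution.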